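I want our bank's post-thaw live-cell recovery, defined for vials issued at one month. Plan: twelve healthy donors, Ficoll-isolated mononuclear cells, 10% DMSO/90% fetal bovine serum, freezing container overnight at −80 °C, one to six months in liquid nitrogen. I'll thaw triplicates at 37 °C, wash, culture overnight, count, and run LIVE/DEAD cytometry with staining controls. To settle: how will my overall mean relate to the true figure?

My first thought is that the target is one month, while these vials average roughly three and a half if evenly spread. Could the extra storage pull the mean down? To shift it five percentage points, I'd need losses of about two points a month. But liquid nitrogen is at −196 °C, and even its vapour is normally below −150 °C, colder than the glass transition at roughly −130 °C. Diffusion and degradative chemistry effectively stop, and background radiation would take centuries or longer to matter. Repeated warming during rack retrieval could do damage, but nothing here suggests that.

Against this, I'd expect freezing, thawing, washing and overnight apoptosis together to cost very roughly 20 to 50 percent of the cells. Each vial pays that once, whatever its storage time, so a few extra months are negligible by comparison.

I therefore expect your overall mean to be a fair estimate of the true one-month recovery, with no meaningful downward bias from pooling storage times. If the donor standard deviation is roughly ten points, twelve donors give a 95% interval of about six points either way. I'd calculate recovery as live cells after overnight culture divided by live cells frozen, and report it as overnight-rested recovery.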